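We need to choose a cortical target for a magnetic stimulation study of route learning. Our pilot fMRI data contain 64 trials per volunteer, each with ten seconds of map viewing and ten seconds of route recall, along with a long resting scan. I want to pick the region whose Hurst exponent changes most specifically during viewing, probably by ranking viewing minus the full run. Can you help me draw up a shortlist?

That ranking could select a region for its sensitivity to data cutting. A viewing exponent has to come from many short excerpts joined together, and such series generally score higher than the full task run, close to similarly excerpted rest. Strongly engaged regions may show no rise, so a useful target could rank poorly.

Build three series of equal length per region. Join ten-second excerpts from viewing onsets in order, do likewise for recall, and assemble shuffled ten-second excerpts of rest.

For each, accumulate the deviations from the mean, fit and remove quadratics in windows of width s, and obtain the root-mean-square error F(s). Regress log F on log s over the same short, linear range to get H.

Rank regions by the magnitude of H(viewing) − H(recall) and its consistency across volunteers. Favour those where viewing also differs from excerpted rest, counting decreases as well as increases.

The processing shift is not well characterised across designs, so inspect it in your pilot. Your shortlist will identify phase-sensitive dynamics, and the stimulation experiment must test their causal role.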